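A mouse geneticist naturally assumes that a neuron marked by a gene-deleting enzyme has lost the targeted gene. Yet when Htr3A-Cre is used to remove NMDA receptors, many marked cells keep their receptor currents, for unknown reasons. Averaging over them shrinks the effect.

Likewise, fly neurons given the death gene hid can be almost gone in adults, yet linger for days during development, possibly still guiding their neighbours. In both cases, a group counted as altered contains members that have escaped, and the intervention looks weak.

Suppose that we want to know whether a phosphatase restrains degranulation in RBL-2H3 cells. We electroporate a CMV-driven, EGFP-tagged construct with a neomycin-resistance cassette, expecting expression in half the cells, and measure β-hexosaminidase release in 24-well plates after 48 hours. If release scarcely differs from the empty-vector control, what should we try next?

This measurement also pools altered and unaltered cells, so the unaltered ones pull it towards normal. Untransfected cells correspond to the neurons that keep their receptors or outstay their death signal. A 40% inhibition in expressing cells would appear as about 20%, and a real regulator could be dismissed.

The fly work calls for an earlier start, but here the escapers need removing. Although stable lines take a week or more, one day of G418 can raise the expressing fraction from about half to nearly 90%. Electroporate at least twice the usual number of cells, allow 24 hours of recovery, and apply 0.6 mg/ml G418 until 48 hours. Treat the resistant empty-vector control identically. Then wash away dead cells and repeat the assay with equal numbers of viable survivors.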